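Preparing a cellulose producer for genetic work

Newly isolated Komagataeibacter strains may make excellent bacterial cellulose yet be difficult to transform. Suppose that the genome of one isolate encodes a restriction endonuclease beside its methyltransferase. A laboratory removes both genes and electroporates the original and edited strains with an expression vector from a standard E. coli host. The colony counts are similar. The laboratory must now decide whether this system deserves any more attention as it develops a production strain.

These counts show only that net transformation was unchanged. Removing a methyltransferase can switch on a Type IV nuclease, which cuts methylated DNA such as plasmid bearing E. coli Dcm marks. The edited strain may therefore have lost one obstacle and gained another. It can grow well, because its chromosome lacks the targeted mark, and resequencing will reveal nothing, because no further mutation is required. The frequency of this effect across bacteria is unknown. Exclude it as follows.

1. Build the right comparator. Disable only the endonuclease, leaving methylation intact. This step matters most, because it removes cutting while preserving methylation-dependent regulation.

2. Cross sources with recipients. Purify the vector from E. coli, the original isolate and the two-gene mutant, and introduce each preparation into all three recipients. Vector from methylation-deficient E. coli is a helpful extra.

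3. Calculate fold restriction. For vector with unprotected sites, divide transformants per microgram in the endonuclease-only strain by those in the original isolate. Work out intervals on the log scale. Vector from the original isolate should bring the ratio close to one.

4. Examine the two-gene mutant. Its own vector and the original isolate's differ only in the system's mark, so much poorer transformation with the latter suggests methylation-dependent restriction. Return its own vector to E. coli and retest it. An advantage due to modification will disappear.

5. Restore the methyltransferase alone during growth of competent cells, with an empty vector as the control. If it represses a second barrier, methylated DNA will perform better while the mutant's own DNA performs as before.

6. Follow up positive results. Search transcriptomes from the same growth conditions for upregulated nucleases anywhere in the genome. Delete the candidate in the two-gene mutant and check that the source preference vanishes. Test direct repression using promoter reporters with intact and disrupted methylation sites.

Dismiss the system for this vector only when step 3 gives a narrow interval around one with unprotected DNA. Agreement between the two mutants across sources validates the simpler experiment.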